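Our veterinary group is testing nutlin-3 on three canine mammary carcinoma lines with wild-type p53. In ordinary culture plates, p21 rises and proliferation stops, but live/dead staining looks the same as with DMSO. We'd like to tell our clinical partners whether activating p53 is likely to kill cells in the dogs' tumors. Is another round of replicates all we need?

More plates would repeat the same uncertainty. In mouse lung tumor cells, growth on plastic can mask p53-driven apoptosis that appears in 3D and in vivo. Results across labs conflict, and your canine lines need their own check.

Establish colonies inside Matrigel for two days, then give nutlin-3 or DMSO to these and to monolayers. Around 72 hours later, measure dead / (live + dead) without extracting cells, and stain duplicates for cleaved caspase-3. A rise in both over format-matched DMSO indicates apoptosis. Give your partners both results, with the culture conditions stated.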